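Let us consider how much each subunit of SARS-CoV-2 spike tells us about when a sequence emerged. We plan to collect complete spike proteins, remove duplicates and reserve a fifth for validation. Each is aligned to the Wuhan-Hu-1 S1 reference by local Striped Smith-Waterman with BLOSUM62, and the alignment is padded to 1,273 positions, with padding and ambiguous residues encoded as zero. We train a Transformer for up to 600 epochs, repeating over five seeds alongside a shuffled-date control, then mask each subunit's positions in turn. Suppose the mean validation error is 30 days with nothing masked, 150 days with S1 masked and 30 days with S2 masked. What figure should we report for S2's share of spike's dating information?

We should report no figure for S2, because the model never saw it. We aligned each spike locally to an S1 reference, and a local alignment retains only the matching region, which ends at about residue 685. S2 was discarded at that step. Padding to 1,273 positions made the input look like a full spike, but the positions where S2 belongs contain only zeros.

Masking those positions therefore hides nothing, and the error stays at 30 days however informative the real S2 may be. The five seeds and the shuffled-date control all share this preprocessing, so they cannot reveal the loss. The rise to 150 days shows that S1 carries dating information, but masking it removed all the sequence we supplied. S2 does have lineage-associated changes, such as D950N in Delta and N969K in Omicron, so reporting zero would mislead.

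To measure its contribution, we should realign to full-length Wuhan-Hu-1 spike, confirm that S2 residues survive encoding, and retrain, comparing full-spike, S1-only and S2-only models because the subunits may carry overlapping information.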